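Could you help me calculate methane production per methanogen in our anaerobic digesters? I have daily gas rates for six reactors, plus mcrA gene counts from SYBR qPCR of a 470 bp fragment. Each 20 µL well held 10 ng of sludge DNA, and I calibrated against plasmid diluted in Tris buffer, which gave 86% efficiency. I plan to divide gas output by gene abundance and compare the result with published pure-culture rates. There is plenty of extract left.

Secure the denominator first. With long amplicons, nearly DNA-free standards can amplify worse than sludge DNA despite an acceptable calibration slope. Your counts could be severalfold too high, making the methanogens look correspondingly sluggish.

1. Export the existing curves without baseline subtraction. In LinRegPCR, estimate baselines and fit log10 fluorescence against cycle across four to six exponential cycles. Calculate each well's percent efficiency as 100 × (10^slope − 1), and compare standards with sludge.
2. Repeat the assay with 0.05 ng/µL of carrier DNA lacking primer sites, such as salmon sperm DNA, in the master mix for every well. Linearize the standard too. Support for carrier is limited and its effect varies by mix, so run a carrier-free set alongside.
3. Accept the counts when standards and sludge have similar efficiencies between 70% and 110%, blanks are negative, and melts are unchanged. Test for inhibition separately.
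4. Convert to copies per litre and divide daily methane output per litre by that figure. Report the rate per gene copy unless you know the copies per cell.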